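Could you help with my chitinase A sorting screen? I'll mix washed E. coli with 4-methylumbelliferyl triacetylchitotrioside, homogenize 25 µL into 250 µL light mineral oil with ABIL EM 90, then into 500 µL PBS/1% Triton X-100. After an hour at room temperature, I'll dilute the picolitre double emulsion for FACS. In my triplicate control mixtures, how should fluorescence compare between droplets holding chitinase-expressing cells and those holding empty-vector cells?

I first ask what makes double emulsion sorting work. It relies on the product staying with the cell that made it, which suits permanently charged dyes that barely enter oil. Methylumbelliferyl substrates suit cuvettes and wells, where retention never matters. Here the sugar-bearing substrate should stay inside, but the released 4-methylumbelliferone is small and moderately lipophilic. With a pKa near 7.8, most of it is uncharged at neutral or mildly acidic pH.

Would it escape fast enough to matter? It would need to stay for much of an hour to accumulate properly. Mineral oil is a poor solvent for it, which helps, but the shell is only micrometres thick and contains surfactant that can carry it across. Taking a 6 µm droplet radius, a 1 µm shell, an oil-to-water partition coefficient of 0.001 and diffusion at 30 µm² per second, I get a rough escape time of a minute. Even tenfold slower escape is well within your incubation.

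The outer phase has twenty times the inner volume and contains Triton, so it acts as a sink. I therefore expect mostly dimming of positive droplets, with some shared background in negative ones. Continuing turnover could maintain a small excess around active cells, but this would represent only the last few minutes of production and would fade as substrate runs out. Dilution for FACS would encourage further loss.

I expect chitinase and empty-vector droplets to overlap substantially, with at best a modest positive shift, even if the bulk emulsion fluoresces well. Before sorting a library, I would encapsulate free 4-methylumbelliferone, mix those droplets with blank ones and follow both populations for an hour. The most direct fix is a chitinase substrate that releases a permanently charged fluorophore, such as a sulfonated coumarin. Shorter incubation and a higher internal pH may help, provided the enzyme stays active.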